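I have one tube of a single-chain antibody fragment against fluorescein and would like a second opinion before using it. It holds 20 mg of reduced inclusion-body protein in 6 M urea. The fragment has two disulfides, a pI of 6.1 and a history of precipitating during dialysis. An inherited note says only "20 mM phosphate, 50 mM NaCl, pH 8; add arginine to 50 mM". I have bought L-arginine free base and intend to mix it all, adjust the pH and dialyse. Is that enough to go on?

A buffer labelled pH 8 can really sit near 10–10.5 once arginine free base goes in. Your note's order of addition would produce that, and the higher pH may help keep the fragment from aggregating. Adjusting at the end could throw this advantage away.

1. Fix the phosphate and NaCl at pH 8.0 before adding 8.71 g/L arginine. Chill, log the pH and leave it uncorrected.
2. Use HCl to make pH 9 and pH 8 versions from part of it.
3. Take just 2 mg of fragment. Step it down on ice through 4, 2.5 and 1.75 M fresh urea, then add half a volume of urea-free buffer with 0.2 M arginine, ending at 0.5 mg/mL or less.
4. Dialyse a third against each version, cold, for 16 hours, plus 6–12 hours in replacement buffer.
5. Spin, then compare total fluorescein-binding activity at one pH before using the rest of the tube.

Little is known about how widely this holds, so pH 8 may still win. Avoid the alkaline baths if the fragment is known to tolerate alkali poorly. Otherwise, move it promptly after folding into a storage buffer checked on an aliquot.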